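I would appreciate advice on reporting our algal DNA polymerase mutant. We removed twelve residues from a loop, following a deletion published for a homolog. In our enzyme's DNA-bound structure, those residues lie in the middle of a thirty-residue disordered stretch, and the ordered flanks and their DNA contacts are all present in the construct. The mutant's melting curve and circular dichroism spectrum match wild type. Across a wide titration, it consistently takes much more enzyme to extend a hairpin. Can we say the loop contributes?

A loop deletion can owe its effect to a substrate-contacting hinge residue when an endpoint reaches into the ordered edge. Yours lies well inside the disordered stretch and retains those contacts, so there is no boundary residue to restore. With folding intact and the defect evident across a titration, the ordinary reading holds. Report that the loop body probably contributes to hairpin extension, giving the endpoints and the ratio of mutant to wild-type enzyme needed for equal conversion. Keep the claim to this assay, and go ahead with the write-up.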